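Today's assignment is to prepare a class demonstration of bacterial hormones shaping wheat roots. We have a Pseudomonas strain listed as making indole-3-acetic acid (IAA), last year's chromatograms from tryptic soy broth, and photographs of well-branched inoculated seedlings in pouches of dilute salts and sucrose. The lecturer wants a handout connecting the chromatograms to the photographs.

Does it make IAA in the pouch solution? With Trichoderma, root stimulation can persist in dilute medium where IAA is undetectable despite added tryptophan. I should check this bacterium too.

I'll compare extracts from pouch-solution and soy-broth cultures, each grown with and without 10 mM tryptophan. On stained silica plates, matching height could be a different metabolite, so I also need matching colour, a stronger spot with tryptophan, and auxin-reporter activation by the extract. If just the broth succeeds, my handout will call IAA's role in the pouches unresolved.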